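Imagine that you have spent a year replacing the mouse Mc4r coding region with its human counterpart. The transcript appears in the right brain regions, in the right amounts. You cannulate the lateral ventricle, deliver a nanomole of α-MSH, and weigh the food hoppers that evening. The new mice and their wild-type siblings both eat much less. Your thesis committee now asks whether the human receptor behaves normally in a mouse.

Dose-response curves flatten at the top, and curves that lie far apart can share a plateau. Write the response as maximum × dose/(dose + ED50), where ED50 is the half-maximal dose. Now suppose your receptor needs nine times more ligand. At three times the wild-type ED50, the equation gives 75 percent for normal mice and 25 for yours. At 150 times, it gives about 99 and 94. Your food hoppers will hardly resolve that. In general, a k-fold loss shows best at √k times the wild-type ED50.

So find the least α-MSH that dependably works in the siblings, and pair it with five times more. Begin with vehicle, 40 pmol and 200 pmol. Those amounts rest on little evidence, so pilot them yourself. The small dose can expose weak signaling, while the larger can already erase the difference and confirms that the animals can respond. Then test the interaction between genotype and dose.

You chose the natural ligand, which was wise. But you gave roughly 25 times the amount likely to answer your committee.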